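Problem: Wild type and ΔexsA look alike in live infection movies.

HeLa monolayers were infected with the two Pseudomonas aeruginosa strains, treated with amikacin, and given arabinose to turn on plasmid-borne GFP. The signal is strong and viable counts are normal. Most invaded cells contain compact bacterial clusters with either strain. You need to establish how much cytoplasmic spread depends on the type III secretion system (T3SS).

Possible cause: Inducing GFP with arabinose can suppress wild-type secretion and spread without an obvious change in signal or viability. Because ΔexsA is already confined to vacuoles, equal treatment tends to hide the real difference.

Remedy: Label the strains differently.

1. Swap the wild type's inducible plasmid for a T3SS-promoter GFP reporter, and omit its arabinose. Retain inducible GFP in ΔexsA, which cannot express the reporter.
2. Add 10 bacteria per cell. At 3 hours, replace the medium with medium containing 200 µg/mL amikacin and propidium iodide.
3. Give only ΔexsA 1% L-arabinose at 3.5 to 3.75 hours.
4. Record every hour from 4 to 20 hours. Score spread among invaded, propidium iodide-negative cells, ignoring brightness differences between labels.

Confirmation: Run wild type with each label side by side. Less spread under induction implicates the label. The evidence covers a single background and construct, and supplies no correction factor for old movies.

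Cautions: Lowering the arabinose dose is not an established fix. The reporter misses T3SS-off bacteria in vacuoles, so restrict wild-type claims to T3SS-expressing bacteria.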